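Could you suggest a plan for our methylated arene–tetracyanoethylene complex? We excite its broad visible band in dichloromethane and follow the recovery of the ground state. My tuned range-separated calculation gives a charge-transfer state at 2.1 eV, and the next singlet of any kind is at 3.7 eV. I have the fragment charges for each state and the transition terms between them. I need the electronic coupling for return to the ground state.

Use ordinary two-state fragment charge difference. It can greatly exaggerate recombination couplings when the charge-transfer state mixes with excitations a few tenths of an electronvolt away, however distant the ground state is. Your nearest excited neighbor is 1.6 eV away, so that crowding is absent.

With Δq as the donor-minus-acceptor charge matrix and ΔE = 2.1 eV, calculate |V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²] and report it. Experience with multistate effects varies between groups, so check once that including your next state leaves the value steady.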